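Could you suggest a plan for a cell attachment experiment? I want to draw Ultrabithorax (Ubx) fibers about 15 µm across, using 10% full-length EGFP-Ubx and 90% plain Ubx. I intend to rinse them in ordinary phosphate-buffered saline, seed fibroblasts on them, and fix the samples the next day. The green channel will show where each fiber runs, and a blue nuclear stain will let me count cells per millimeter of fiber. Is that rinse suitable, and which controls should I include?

Your usual rinse is suitable. Buffer salt becomes a concern when Ubx fibers carry LOO8, a GFP sensor lacking strand 8, and you strip its priming peptide with acid so that fresh peptide can bind. Those fibers regain no significant fluorescence after stripping and washing at 0.3–0.5 M NaCl, and they need 1.0–1.25 M. Your full-length EGFP already has all its strands, so nothing has to be removed or rebound.

Rinse the fibers gently in phosphate-buffered saline, transfer them to medium, and seed the cells. The next day, rinse away unattached cells, fix with formaldehyde, and stain the nuclei. Image plain Ubx fibers at the same settings to see how much green signal is autofluorescence. Also stain some fibers without cells, so that you don't mistake dye on the fiber for nuclei.

Trace each fiber in the green channel, count the nuclei of attached cells, and divide by the traced length. Keep the rinsing identical between samples, and go ahead with the saline you planned.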